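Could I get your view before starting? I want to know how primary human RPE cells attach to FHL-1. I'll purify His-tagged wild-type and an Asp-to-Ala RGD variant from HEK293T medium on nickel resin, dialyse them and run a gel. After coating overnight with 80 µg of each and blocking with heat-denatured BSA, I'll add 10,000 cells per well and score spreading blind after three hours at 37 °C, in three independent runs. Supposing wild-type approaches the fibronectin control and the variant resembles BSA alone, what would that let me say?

The first thing I would weigh is whether the substitution damages the whole protein, since a misfolded variant would also resemble BSA. To explain your result, it would have to disable most of the molecules, and that seems unlikely. FHL-1 is a string of seven largely independent, disulphide-stabilised CCP domains, and you are changing one non-cysteine residue in the fourth. Secretion from HEK293T cells also screens out much badly folded protein. Comparable yields and matching monomer bands on a non-reducing gel would be reassuring. A local disturbance remains possible, but it would still point to the region around the motif.

I would also consider adhesive proteins, such as fibronectin or vitronectin, coming through the nickel step. With such a heavy coating, a minor contaminant could matter. However, the variant goes through the same medium, resin and dialysis, so it should carry much the same impurities. If it supports no more spreading than BSA, shared contaminants are doing very little, and the same is true of any matrix the cells secrete during the three hours. Unequal coating is another weak explanation, because one substitution should barely alter adsorption of a roughly 49 kDa protein, and 80 µg is far more than a well can bind.

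With that result, you could say that immobilised FHL-1 supports attachment and spreading of primary human RPE cells, and that the spreading depends on an intact RGD motif, strongly implicating an RGD-binding integrin. I would go ahead as planned. You would not yet know which integrin is responsible, whether FHL-1 matches fibronectin at lower coating densities, or whether rounded cells can still attach weakly through another site. Competition with an RGD peptide against a scrambled control, followed by integrin-blocking antibodies, would be the natural way to identify the receptor.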